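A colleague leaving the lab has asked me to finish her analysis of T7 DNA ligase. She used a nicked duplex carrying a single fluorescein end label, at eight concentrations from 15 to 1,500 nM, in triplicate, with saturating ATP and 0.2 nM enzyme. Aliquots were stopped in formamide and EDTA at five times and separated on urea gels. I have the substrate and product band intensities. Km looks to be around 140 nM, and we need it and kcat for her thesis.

I should fit the whole series, up to 1,500 nM, with the ordinary Michaelis–Menten equation.

I would hesitate over the upper concentrations if these rates came from a molecular beacon brightening in the reaction well. That signal can lag at a few hundred nanomolar and above, producing a false downturn, and I would then work at lower concentrations and seek an independent readout. Here, though, the reactions were stopped and the product was physically separated. There is no quencher, and nothing has to open or brighten on time. Discarding the top points would only cost me my best information about Vmax.

First, I'll subtract background from each band and confirm that the scans are not saturated. For every lane, the fraction ligated is product intensity divided by the sum of product and remaining substrate intensities.

Second, I'll multiply each fraction by its starting substrate concentration to get product in nM. The fractions will shrink at high substrate simply because the enzyme is saturating, so amounts are what I need to compare.

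Third, I'll plot product against time and take the slope of the early, straight portion, preferably within the first tenth or so of conversion. The 15 nM reactions need the closest look because they will deplete soonest. The enzyme is far below even that concentration, so I can treat free and total substrate as equal.

Fourth, I'll fit v = Vmax[S]/(Km + [S]) to the replicate rates by nonlinear regression and look over the residuals as usual. The series reaches about ten times the expected Km, or roughly nine-tenths of Vmax, so the plateau should be well constrained.

Finally, I'll divide Vmax by 0.2 nM to get kcat, noting that this assumes all the enzyme is active. I'll send her both constants with confidence intervals, the reaction conditions and a plot showing all eight concentrations.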